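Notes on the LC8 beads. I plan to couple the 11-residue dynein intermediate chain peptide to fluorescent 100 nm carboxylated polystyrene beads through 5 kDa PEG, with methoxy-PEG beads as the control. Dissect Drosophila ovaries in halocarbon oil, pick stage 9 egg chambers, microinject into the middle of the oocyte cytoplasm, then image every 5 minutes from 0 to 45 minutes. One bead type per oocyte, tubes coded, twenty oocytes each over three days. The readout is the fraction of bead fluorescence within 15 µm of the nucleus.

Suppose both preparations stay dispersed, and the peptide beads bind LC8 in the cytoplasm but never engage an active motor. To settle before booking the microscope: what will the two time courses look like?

I first need to ask what a perinuclear accumulation assay takes for granted. It is most at home in flat cultured cells, where microtubule minus ends cluster beside the nucleus and there is little bulk flow. A stage 9 oocyte is deep and yolky, has its nucleus in an anterior corner, and is stirred by slow, kinesin-driven streaming. Even passive beads will therefore move. At roughly tens of nanometres per second, streaming could carry them tens of micrometres in 45 minutes, enough to bring some into my scoring zone. But it carries both preparations alike, and it mixes dispersed beads without concentrating them.

Could the injection itself mimic transport? A bolus pushed toward the nucleus would raise the reading in that oocyte, largely from the first frame. To separate the groups, though, placement or flow would have to differ consistently with bead coating. With the same central target and coded tubes, I expect this only to add scatter.

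I also wonder whether binding LC8 changes mobility. A protein coat adds a few nanometres to a particle already over 100 nm across, which should slow diffusion by roughly ten percent or less and barely affect carriage by flow. A real separation would need tethering to something fixed near the nucleus, and LC8 binding alone gives me little reason to expect that, particularly as the peptide occupies the groove that LC8 uses for its other partners.

So I expect two essentially overlapping time courses. Both should start low, then stay fairly flat or creep upward as the bolus spreads, tending toward the share of accessible, imaged cytoplasm lying within 15 µm of the nucleus, and perhaps not reaching it by 45 minutes. Individual oocytes will vary, but the peptide beads should show no consistent excess over methoxy-PEG beads. I would book the microscope with the design as it stands.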